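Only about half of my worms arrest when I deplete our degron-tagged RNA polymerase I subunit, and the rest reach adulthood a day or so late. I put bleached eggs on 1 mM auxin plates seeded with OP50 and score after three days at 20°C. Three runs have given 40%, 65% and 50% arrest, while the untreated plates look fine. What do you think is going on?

My best bet is incomplete depletion, leaving Pol I near the threshold for growth. The delayed adults suggest that nearly every worm responds. I'd consider these causes in order:

1. The auxin treatment is marginal. Pour fresh plates at 4 mM, adding auxin once the agar cools to about 55°C, and store them dark at 4°C. Try both IAA and water-soluble K-NAA. K-NAA is convenient and more photostable, but they can give different degrees of arrest, and neither is consistently stronger. Keep lawns thin, since thick ones may reduce exposure.
2. TIR1 is limiting. Confirm that TIR1 and the degron are both homozygous, and use a strong pan-somatic driver such as eft-3.
3. Larvae start growing before depletion is complete, helped by maternal ribosomes. Hatch eggs overnight in M9 with auxin, then plate the synchronized L1s.

In one run, compare fresh 1 mM plates with each auxin separately at 4 mM, with and without pretreatment. Include matched ethanol plates for IAA, plain plates for K-NAA, and TIR1-only controls for toxicity. Score on days three and five to separate arrest from delay. If the tag is fluorescent, compare nucleolar signal in arrested worms and escapers, but choose your auxin by arrest, which signal loss may not predict.

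Also recover a few escapers off auxin and retest their offspring. The same split again supports a threshold effect, whereas consistently resistant broods mean you should reisolate the strain.

If escape persists, add RNAi against the subunit or switch to TIR1(F79G) with 5-Ph-IAA, starting around 5 µM.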